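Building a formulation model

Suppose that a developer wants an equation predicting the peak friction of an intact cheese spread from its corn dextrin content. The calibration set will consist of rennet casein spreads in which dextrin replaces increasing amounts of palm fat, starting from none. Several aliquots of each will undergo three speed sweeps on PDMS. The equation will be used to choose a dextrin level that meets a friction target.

Fit the equation to mean first-sweep peak heights from fresh aliquots on clean surfaces. In these spreads the boundary peak drops and narrows on later sweeps, but friction changes less as dextrin rises. Pooled or later-sweep values therefore carry an error that varies with the predictor itself, distorting the fitted curve and the dose read from it. Before calibrating, verify that fresh spread restores the high peak on the same cleaned pins, and condition them and retest if it does not. Report later sweeps separately, and select the dextrin level from the first-sweep fit.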